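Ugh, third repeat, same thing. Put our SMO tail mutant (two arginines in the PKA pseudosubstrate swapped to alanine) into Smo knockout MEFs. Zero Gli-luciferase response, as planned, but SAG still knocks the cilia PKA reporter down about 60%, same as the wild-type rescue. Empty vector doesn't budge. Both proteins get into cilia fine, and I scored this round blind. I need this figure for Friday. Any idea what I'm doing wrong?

Probably nothing. With three repeats, blind scoring, normal ciliary entry and a flat empty vector, I'd believe it. Pseudosubstrate mutants can lose GLI activation yet still suppress a ciliary PKA reporter, as the related W622A/R632A/R633A does. That may not hold for every mutant or cell line, so rest the claim on your own side-by-side measurements.

The mechanism is unresolved, and your mutant may fail at another step needed for transcription. I'd test these in order:

1. It retains some PKA inhibition, which high expression makes sufficient. Check whether the drop persists in your lowest-expressing cells, and later titrate SAG.
2. It still removes GPR161 from cilia, reducing cAMP production. Stain spare coverslips, if you have them.
3. It signals through Gi. This is less likely, since the triple mutant's suppression doesn't seem to need Gi/o. To check, give both rescues pertussis toxin at 100 ng/ml overnight, then SAG.

For Friday, plot luciferase, ciliary SMO and the PKA reporter side by side for all three lines, showing each experiment's mean and normalizing to total reporter where applicable. You can say that these arginines are required for GLI activation but dispensable for the SAG-induced fall in ciliary PKA reporter signal under these conditions. Empty vector is your negative control, and the mechanism can stay open. Skip a fourth identical repeat.

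Afterwards, if you need a mutant with impaired suppression, try A635S, which is designed to make the pseudosubstrate a substrate that PKA phosphorylates and releases. It may not reach the empty vector level.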